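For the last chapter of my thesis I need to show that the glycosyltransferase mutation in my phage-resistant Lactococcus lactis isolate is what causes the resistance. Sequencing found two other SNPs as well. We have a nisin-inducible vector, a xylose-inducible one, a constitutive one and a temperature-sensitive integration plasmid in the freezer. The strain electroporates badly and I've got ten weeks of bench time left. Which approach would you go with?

I'd complement the isolate with the wild-type gene on the constitutive vector. If phage sensitivity returns with the other two SNPs still present, you have your evidence, and it takes only one successful transformation per construct.

Clone the gene with its ribosome binding site, and build and sequence it in an easy host such as MG1363. Compare parent and mutant carrying empty vector with the complemented mutant, measuring efficiency of plating and adsorption in three biological replicates. Allow three weeks for cloning, two for transformation and two for assays, leaving three spare.

Start practising electroporation with the empty vector now. Grow cells in GM17 with 0.5 M sucrose and 1 to 2% glycine, wash in ice-cold sucrose and glycerol, and pulse with up to 1 µg of desalted DNA at about 2 kV in a 2 mm cuvette. Recover for two hours with sucrose, magnesium and calcium. If that fails, try a lithium acetate and DTT pretreatment.

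Switch to nisin induction if constitutive expression proves toxic, provided the strain or vector supplies nisRK. Xylose adds little here. Allele replacement is the cleanest proof, but too risky as your main plan in ten weeks. If rescue is only partial, check for polarity on downstream genes, and recreate the mutation in the parent if it transforms well and time allows.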